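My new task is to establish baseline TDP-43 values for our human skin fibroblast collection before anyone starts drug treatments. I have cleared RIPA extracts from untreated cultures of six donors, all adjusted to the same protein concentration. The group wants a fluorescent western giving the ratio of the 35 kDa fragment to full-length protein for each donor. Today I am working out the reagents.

Resting cells will probably contain little fragment, so the antibody matters most. I'll begin with Abcam ab57105 (1:1,000, overnight, 4°C) and a fluorescent anti-mouse secondary. Proteintech 10782-2-AP could give me handsome full-length bands and false zeros at 35 kDa, because immunogen overlap doesn't guarantee sensitivity. That baseline would hide any later drug-induced drop.

Experience elsewhere is mixed, and fibroblasts may differ from neural cells. I'll compare both antibodies on duplicate lanes and verify the band by TDP-43 knockdown. If it's absent, I'll question detection before recording that a donor lacks cleavage.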